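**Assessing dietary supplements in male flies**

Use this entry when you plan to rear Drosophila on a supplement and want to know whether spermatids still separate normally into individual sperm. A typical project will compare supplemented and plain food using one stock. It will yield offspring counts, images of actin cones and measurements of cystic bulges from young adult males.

1. Treat staining as a screen. Scattered cones and shrunken bulges indicate trouble, but fertile males with tidy cones and large bulges can have about half their cysts defective. This is known from one mutant and isn't established for diets, so check your treatment directly.
2. Prepare both diet groups for electron microscopy before declaring anything normal. This is the essential step, and offspring counts cannot replace it.
3. Take at least two to three testes per group from males raised at 25°C and aged two to four days. This suits large defects, while excluding small ones needs more males.
4. Choose central cysts with differentiated mitochondrial derivatives, since immature cells normally share cytoplasm. Apply identical rules to both groups, because cysts still individualizing can look failed.
5. Record whether each of the 64 spermatids has its own membrane. Record excess cytoplasm separately, since enclosure doesn't guarantee its removal.
6. Without sections, report only fertility and cone appearance. With them, report a defect if either fault is clearly commoner than on plain food. Otherwise, give the counts and state that no large defect was found.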